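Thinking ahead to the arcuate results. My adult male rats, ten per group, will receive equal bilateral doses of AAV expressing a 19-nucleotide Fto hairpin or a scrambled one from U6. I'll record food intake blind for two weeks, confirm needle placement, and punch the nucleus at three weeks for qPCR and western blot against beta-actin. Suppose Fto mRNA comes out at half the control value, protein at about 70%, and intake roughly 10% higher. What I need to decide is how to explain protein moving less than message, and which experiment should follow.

Message and protein needn't fall in proportion, so the question is whether anything here makes that gap misleading. Your punch will include untransduced cells, but these dilute both measurements. They explain why knockdown looks partial, and would separate the two readouts only if they held more FTO protein per transcript. Timing is a more direct explanation: AAV expression builds over roughly two to three weeks, and protein trails message according to its turnover. More translation per remaining transcript could also contribute.

The blot could compress the difference if the FTO bands are near saturation, while saturated actin would hide loading differences. Turning a true 55% into 70% wouldn't take much, so run a lysate dilution series before attaching a mechanism to the gap. That would change the size of the knockdown, though, and leave its direction intact.

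The risk that matters more for feeding is an effect peculiar to this hairpin. Strong U6 expression can injure neurons, and losing POMC cells could raise intake. Your dose-matched scramble covers the general burden of virus and hairpin reasonably well, although it cannot cover sequence-specific toxicity or off-target silencing. Cell loss would have to be extensive to halve Fto mRNA, and it should remove protein too, so it is a poor explanation for these numbers.

I would report an ordinary partial knockdown, with the smaller protein change plausibly reflecting turnover and assay differences, accompanied by a modest rise in intake. The gap doesn't merit its own animal study. Next, test whether the feeding effect belongs to Fto, using a second, non-overlapping hairpin or rescue with hairpin-resistant Fto. Record intake through to tissue collection so that behaviour and protein refer to the same period, and stain some brains for FTO, NeuN and POMC to confirm depletion in surviving neurons.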